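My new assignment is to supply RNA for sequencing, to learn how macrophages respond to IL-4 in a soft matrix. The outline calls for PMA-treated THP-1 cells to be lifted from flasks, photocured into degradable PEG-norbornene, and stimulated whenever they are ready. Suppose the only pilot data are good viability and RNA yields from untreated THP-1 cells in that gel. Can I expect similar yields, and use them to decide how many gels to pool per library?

The pilot used monocytes, but the outline puts macrophages through encapsulation. That stops me from borrowing its numbers. THP-1 cells differentiated on plastic can survive poorly in a photocured PEG gel that they tolerate well before differentiation. I could end up with scant RNA, some of it from dying cells. I can't simply pool extra gels to compensate, since the size of the loss isn't known and pooling wouldn't restore quality.

Nothing about the IL-4 question requires differentiation before casting. I can encapsulate monocytes, give them 200 nM PMA for 72 hours, wash twice and then stimulate. I'll need spare gels to check CD11b and CD68 against untreated cells and flask-grown macrophages.

Survival results aren't consistent across labs, so I want my own. About three gels per order will do, with viability measured before casting and on days 1 and 3. I'll also replate some lifted macrophages to see whether they die without any gel.

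I'll rewrite the outline around differentiation in place, and set the pooling number from the RNA those gels actually yield.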